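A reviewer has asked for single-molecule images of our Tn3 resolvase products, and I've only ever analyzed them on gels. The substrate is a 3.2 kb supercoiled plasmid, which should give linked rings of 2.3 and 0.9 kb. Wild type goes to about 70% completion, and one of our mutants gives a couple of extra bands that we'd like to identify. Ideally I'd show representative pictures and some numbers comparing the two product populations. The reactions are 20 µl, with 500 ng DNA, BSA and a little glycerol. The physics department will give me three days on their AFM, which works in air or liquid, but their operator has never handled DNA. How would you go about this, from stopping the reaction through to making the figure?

I would deproteinize, nick and image in air on polyornithine-coated mica. Nicking removes supercoil crossings that would obscure the linkage.

- Heat at 75 °C for 10 minutes, nick with an enzyme that has sites in both rings, then digest with 0.2 mg/ml proteinase K and 0.2% SDS for 30 minutes at 50 °C. Column-purify and confirm nicking on a gel.
- Coat freshly cleaved mica with 0.001% poly-L-ornithine for a minute, rinse and dry. Apply 20 µl of DNA at 0.5 ng/µl for two minutes, rinse with ultrapure water and dry with nitrogen.
- Use gentle tapping mode and 2 µm fields at 1024 pixels. Practice on substrate on day one, then collect about 200 molecules each for wild type, mutant and a no-enzyme control.
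- Score blind as catenane, unknotted circle, knot, linear or ambiguous. Expect contours near 780 and 310 nm for products and 1,090 nm for substrate.

Beforehand, gel-purify the extra bands from pooled, nicked reactions so you can image each separately. If they are knots or complex catenanes, liquid imaging or RecA coating helps show which strand passes over. Mixed free rings reveal how often chance overlaps mimic catenanes.

For the figure, show the gel, a wide field, traced close-ups with scale bars, and class frequencies with confidence intervals, checking wild type against your 70%.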